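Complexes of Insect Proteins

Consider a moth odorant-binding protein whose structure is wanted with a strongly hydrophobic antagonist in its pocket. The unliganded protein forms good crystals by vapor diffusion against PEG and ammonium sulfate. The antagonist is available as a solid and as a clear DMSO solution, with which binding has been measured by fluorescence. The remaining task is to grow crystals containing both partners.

DMSO loses most of its dissolving power on dilution into a crystallization drop. A clear stock can therefore shed enough precipitate to prevent crystals from growing. When this happens, replace the solvent before lowering the dose, which may sacrifice occupancy. Prepare the compound at 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, and use 0.2 µl per 2 µl drop. Micelles probably carry the ligand. Support for this formulation is limited, so test it alongside DMSO, with ligand-free and protein-free controls.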